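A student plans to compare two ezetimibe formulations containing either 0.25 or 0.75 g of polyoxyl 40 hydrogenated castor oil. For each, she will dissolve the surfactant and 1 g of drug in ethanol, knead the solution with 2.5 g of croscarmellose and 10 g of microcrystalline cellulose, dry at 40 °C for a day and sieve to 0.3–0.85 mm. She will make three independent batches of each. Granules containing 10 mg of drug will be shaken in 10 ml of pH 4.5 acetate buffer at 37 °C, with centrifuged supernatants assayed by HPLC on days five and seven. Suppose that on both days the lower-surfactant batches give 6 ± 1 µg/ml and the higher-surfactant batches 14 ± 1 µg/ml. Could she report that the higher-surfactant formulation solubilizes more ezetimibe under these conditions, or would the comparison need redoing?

The shake-flask method assumes excess solid, enough time to equilibrate and clean separation of the liquid, usually with pure drug. We have formulated granules, so let us see whether that changes anything. Each tube holds 1,000 µg of drug per ml and at most about 14 dissolve, so excess solid is assured. Processing from ethanol could leave amorphous drug that supersaturates, and ezetimibe can convert to a hydrate in water. But we would expect an ongoing conversion to show as falling concentrations, and ours are unchanged between days five and seven.

The granules also bring insoluble excipients, which could bind drug or take up water. However, dosing by drug content gives every tube the same 25 mg of croscarmellose and 100 mg of cellulose. Ezetimibe is essentially un-ionized around pH 4.5, so a small pH shift would not explain the gap either. What differs is the surfactant, nominally 0.25 versus 0.75 mg/ml. Taking a typical critical micelle concentration of roughly 0.1 to 0.3 mg/ml, we expect more micelles at the higher loading. They stay in the supernatant, and the drug inside them is exactly what we mean by solubilized.

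Could we be counting fine crystals that escaped centrifugation? That is possible in principle, but nothing here points to it. An extra 8 µg of drug per extra 500 µg of surfactant is a plausible micellar load, and we would expect accidental carryover to be less consistent across batches and days. Finally, the three batches are independent preparations, so we have real replication, and the difference is large whether ±1 is a standard deviation or a standard error.

We can be confident that the comparison stands without being redone. She can report that the higher-surfactant formulation solubilized about 2.3 times as much ezetimibe, with an apparent solubility of 14 ± 1 versus 6 ± 1 µg/ml in pH 4.5 acetate buffer at 37 °C on days five and seven.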